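Dear colleague,

Seeing protein left over after a degradation assay, you might decide that it was never degradable. But protein made in cell lysate can acquire phosphates there, which speed its passage into a protected form. Its preparation has influenced the answer.

Or consider removing a protecting group from an electron-rich brominated ring with hydrochloric acid. Some molecules can trade bromine for chlorine, probably because acid makes the bromination reversible, and proton NMR can miss the substitution. Both treatments make a related form that is counted wrongly. That brings me to your proposal.

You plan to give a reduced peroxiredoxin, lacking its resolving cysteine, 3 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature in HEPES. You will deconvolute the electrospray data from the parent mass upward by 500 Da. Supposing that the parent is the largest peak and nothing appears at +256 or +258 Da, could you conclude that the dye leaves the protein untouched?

You too are allowing a reactive chemical only the outcomes you have listed, and other products escape such accounting. Your azide corresponds to the acid, your cysteine to the sensitive ring, and your search to the NMR that misses the change. You could call modified protein untouched.

At millimolar levels, the azide can modify this thiol within an hour without copper or alkyne. Nitrogen departs, so the sulfenamide lies at +230.27 Da. A sulfur-loss species can appear at −32.06 Da, outside your window. Please extend the window about 100 Da downward, and look for both beside vehicle-only and thiol-blocked samples. Then soften the source. If the light peak falls while the adduct grows, fragmentation is likely, and the adduct alone understates modification.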